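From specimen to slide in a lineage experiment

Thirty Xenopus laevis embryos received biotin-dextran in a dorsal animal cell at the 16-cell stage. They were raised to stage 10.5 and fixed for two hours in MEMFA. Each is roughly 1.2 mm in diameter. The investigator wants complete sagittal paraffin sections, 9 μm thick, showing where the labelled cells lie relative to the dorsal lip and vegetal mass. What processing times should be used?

A section holds together where wax supports it. Wax mixes with xylene but poorly with alcohol, so any alcohol remaining after clearing leaves a weak spot.

Solvent exchange by diffusion takes a time of roughly t ≈ L²/D, where L is the distance to the centre and D is the effective diffusion coefficient. Choosing 30 minutes because the embryo is small considers only L. If tightly packed yolk lowers D, even a tiny embryo needs far longer. Crumbling would then reflect too little clearing, although it resembles the brittleness blamed on too much.

This explanation is untested, so the actual times come from practical experience:

1. Hold the embryos in 70% ethanol for 24 hours.
2. Use absolute ethanol, then absolute isopropanol, for an hour apiece.
3. **Leave them in pure xylene overnight, for 12–16 hours.**
4. Give one hour in 65°C paraffin, embed and cut.

The biotin-dextran survives this schedule. The reported improvement in sectioning has not been quantified, so confirm on spare siblings that the vegetal mass and blastocoel roof remain whole.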